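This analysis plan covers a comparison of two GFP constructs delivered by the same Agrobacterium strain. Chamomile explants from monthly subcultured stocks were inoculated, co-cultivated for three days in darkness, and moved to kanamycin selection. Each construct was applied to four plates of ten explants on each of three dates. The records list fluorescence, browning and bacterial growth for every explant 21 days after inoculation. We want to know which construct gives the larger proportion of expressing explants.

We first considered whether the exposure was long enough for a fair comparison. A three-day co-culture is inadequate in Impatiens walleriana multiple bud clusters, which need six or seven days on barely damp filter paper. In that tissue, an early transfer could leave both constructs near zero. Our explants are chamomile, for which about three days is appropriate. We will therefore analyse the records as collected, with no extended co-culture group.

For each plate, we will calculate 100 × GFP-positive explants ÷ inoculated explants. Browned and overgrown explants will remain in the denominator, and those losses will also be reported by construct.

We will fit a binomial regression to the plate counts, with construct and inoculation date as predictors, allowing for extra variation between plates if needed. We will report each construct's percentage and the odds ratio with its 95% confidence interval.

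The conclusion will concern expression at day 21. Any later count of stable lines will require uniformly fluorescent rooted plants and molecular confirmation of integration, with at most one event credited per starting explant.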